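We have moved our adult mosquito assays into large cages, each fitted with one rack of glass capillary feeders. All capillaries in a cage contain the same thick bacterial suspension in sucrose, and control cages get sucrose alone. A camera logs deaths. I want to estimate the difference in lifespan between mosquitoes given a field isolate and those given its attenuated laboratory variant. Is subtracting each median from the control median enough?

Subtracting from controls is standard, but only your controls have clean liquid. The others face infection plus water restriction, whatever the feeder is made of. That burden need not cancel between strains. It can cost a mild strain's hosts far more days, shrinking the gap by perhaps a week or more, although that size is poorly established.

Install a separate, continuously filled sterile water feeder for every treatment, and keep matched cages without it. Calculate watered minus unwatered median survival per treatment, and present both conditions. If cages are scarce, run only those with water.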